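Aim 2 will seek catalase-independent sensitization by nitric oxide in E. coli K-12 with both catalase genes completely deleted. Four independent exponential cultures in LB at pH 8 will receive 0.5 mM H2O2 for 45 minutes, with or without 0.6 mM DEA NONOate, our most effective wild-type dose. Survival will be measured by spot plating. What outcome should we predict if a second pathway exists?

Review. Referees may ask about residual catalase, but complete deletions answer that objection.

I would question instead whether "most effective" survives the change of genotype. An optimum is the sum of everything a compound does, and subtracting its largest contribution can leave opposing terms of similar size.

Here the lost term is catalase inhibition. What remains is respiratory blockade, which favours Fenton damage and plateaus near 0.03 mM donor, and protection by excess NO, possibly through iron binding. As written, the aim will probably yield almost identical survival with and without donor, and you would abandon a correct hypothesis.

Please revise it to say that the wild-type dose can obscure a second pathway. Make 0.06 mM donor with 0.5 mM H2O2 the primary condition, add 0.15 mM, and retain 0.6 mM for contrast, each with a donor-only control. Then predict enhanced killing at the two lower doses and little or none at the highest.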